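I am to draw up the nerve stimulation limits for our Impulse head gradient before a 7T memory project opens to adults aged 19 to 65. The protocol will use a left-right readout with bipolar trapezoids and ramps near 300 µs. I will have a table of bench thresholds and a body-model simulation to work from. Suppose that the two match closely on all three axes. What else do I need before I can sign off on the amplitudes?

A match won't settle x. On this coil, its threshold in the scanner is much lower than either source suggests, roughly 40% under bench at my rise time. The table will do as a rough guide for y and z, allowing for about a fifth less.

Could I just correct it for age and head position? Those might contribute to the gap, but that is unproven, so I need scanner time.

I'll recruit across 19 to 65, making sure to include young adults because their thresholds are lower. I'll use the real RF coil at deepest insertion and check the glabella against isocenter on each localizer. At several rise times, I'll climb in 20 mT/m steps to first sensation, asking about the nose and forehead, then refine in 2 mT/m steps. My logistic fit will include age and axial offset and keep anyone who feels nothing at the hardware limit.

Half of people feel the median, so I'll set x below it. If that restricts the readout, I'll position heads 2 cm footward for about 40 mT/m more and accept some loss of lower-brain resolution.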